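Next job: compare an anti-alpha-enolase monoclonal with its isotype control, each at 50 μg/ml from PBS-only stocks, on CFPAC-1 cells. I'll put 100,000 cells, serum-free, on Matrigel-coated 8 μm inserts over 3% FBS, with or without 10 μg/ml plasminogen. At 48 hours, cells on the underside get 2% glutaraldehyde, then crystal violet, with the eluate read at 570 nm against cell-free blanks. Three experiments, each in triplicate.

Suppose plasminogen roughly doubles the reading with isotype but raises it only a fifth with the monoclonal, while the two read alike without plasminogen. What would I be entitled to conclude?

You could conclude that the monoclonal blocks most of the plasminogen-dependent invasion of CFPAC-1 cells through Matrigel, with no detectable effect on basal invasion. Provided the pattern holds across the three experiments, this supports a role for cell-surface alpha-enolase in the response to plasminogen.

Setting the reading without plasminogen to 1, the isotype group rises to 2 and the monoclonal group to 1.2. The increment falls from 1 to 0.2, which is roughly 80% inhibition of the plasminogen-dependent part, or 40% of the total stimulated signal. The isotype accounts for nonspecific effects of that much immunoglobulin, and the PBS-only stocks exclude a preservative effect. Because antibodies do not readily enter the cytosol of living cells, the likely target is the surface pool of the enzyme.

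Crystal violet measures how much cellular material is on the underside, so could the monoclonal simply be slowing growth over 48 hours? If it were, it should also lower the reading without plasminogen, where cells see the same antibody dose for the same time, and those readings match. A growth effect would have to appear only with plasminogen and remove about 40% of the cells, in low-serum conditions that already limit division. That is unlikely enough to leave the invasion reading standing.

For the analysis, average the triplicates within each experiment and treat the three experiments as the replicates. Test the interaction between antibody and plasminogen, with experiment as a block, since the claim is that the antibody changes the size of the plasminogen response. Report all four means and the percentage inhibition with its uncertainty.

The natural mechanism is reduced plasminogen binding and activation at the cell surface, although this assay does not measure those steps. The statement to record is that anti-alpha-enolase inhibited plasminogen-stimulated invasion by about four fifths.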